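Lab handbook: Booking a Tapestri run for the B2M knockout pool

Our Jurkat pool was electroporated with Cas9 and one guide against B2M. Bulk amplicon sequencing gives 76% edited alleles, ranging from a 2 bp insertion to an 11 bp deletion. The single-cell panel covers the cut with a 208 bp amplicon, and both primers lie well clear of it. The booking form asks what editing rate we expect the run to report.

1. Look at the bulk deletion sizes. Droplet sequencing can undercount deletions over about 40 bp in short amplicons, even with intact primer sites. Where these are common and the amplicon is unvalidated, you would budget on small indels alone.
2. Decide whether that applies. Our largest deletion is 11 bp and leaves a 197 bp product, within the normal panel range, so no discount is needed.
3. Enter about 76% and size the run as usual, because the bulk rate already consists entirely of small indels.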